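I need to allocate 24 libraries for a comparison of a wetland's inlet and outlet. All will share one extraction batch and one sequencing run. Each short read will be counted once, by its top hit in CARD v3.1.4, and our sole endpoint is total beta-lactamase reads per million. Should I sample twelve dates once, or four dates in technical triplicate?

Batch differences needn't drive the design, since everything will be processed together.

Before spending replicates, I should be sure the measurement means something. Short reads can tie between a gene and its abbreviated database copies, as with OXA-4, OXA-33 and OXA-140 here. That inflates the number of genes and dilutes each one's count, and replication would never repair it.

But it only misleads when the labels are interpreted separately. All three are beta-lactamases, so a read adds one to my total whichever wins, and reference length never enters the calculation. The top-hit counts can stand. I will take paired inlet and outlet samples on twelve dates, which gives more independent comparisons, and analyse the differences by date.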